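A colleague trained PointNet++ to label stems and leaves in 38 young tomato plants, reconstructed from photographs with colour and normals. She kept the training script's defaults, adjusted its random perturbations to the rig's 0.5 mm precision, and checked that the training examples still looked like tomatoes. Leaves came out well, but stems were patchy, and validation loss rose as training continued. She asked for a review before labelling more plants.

The rising loss points to overfitting, and requiring realistic examples excluded a promising remedy. Half a millimetre of jitter leaves each plant's layout almost intact and probably easy to memorise. With colour and normals available, noise of about a twentieth to a tenth of plant height can lift stem F1 by something like 15 points, although the clouds look ruined.

She should rescale plants to a height of one, compute normals, and only then add independent Gaussian noise to each coordinate, redrawn at every training load. Colours, normals, labels and evaluation clouds must stay as they were. Any default clipping must be switched off, or it will silently cap the noise.

The search should cover σ = 0, 0.02, 0.04, 0.08 and 0.12, and continue if validation stem F1 is still improving. She should average several seeds, pick from the plateau and see whether validation loss stops rising. Fresh point subsamples and rotation about the vertical also deserve testing, though combined gains may be smaller. This advice rests on little evidence, so it needs a final check on untouched plants.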